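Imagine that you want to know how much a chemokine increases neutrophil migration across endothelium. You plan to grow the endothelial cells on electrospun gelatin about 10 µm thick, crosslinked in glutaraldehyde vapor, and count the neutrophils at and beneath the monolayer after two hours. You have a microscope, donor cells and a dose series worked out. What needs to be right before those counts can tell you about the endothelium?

Your counts also depend on the membrane, and humid vapor can fuse its fibers into an obstacle. Gelatin spun onto much thicker polyvinylpyrrolidone, or PVP, stays fibrous through one to two hours of room-temperature crosslinking, possibly because PVP takes up moisture. The backing becomes a film that can support mounting and then dissolve.

So before counting cells, give bare, foil-backed and PVP-backed mats 90 minutes over 25% glutaraldehyde in separate jars. Compare their fibers and pores before treatment, afterward and once washed. Keep bare mats if they stay open and mount whole; otherwise, reach for PVP first.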